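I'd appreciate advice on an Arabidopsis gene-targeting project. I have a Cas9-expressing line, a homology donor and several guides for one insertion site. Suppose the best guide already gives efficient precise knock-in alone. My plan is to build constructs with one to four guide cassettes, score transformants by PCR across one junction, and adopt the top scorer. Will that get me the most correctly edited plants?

A quick ranking could crown a construct that gives fewer correct plants, because one good junction does not establish a good allele. At ROS1, an Arabidopsis locus well served by one guide, precise knock-ins fall severalfold with three or four cassettes while junction scores stay high.

The effect is known at that locus, and findings are not uniform across labs, so test yours. Transform your best guide as one cassette and as three, simultaneously, with an identical donor and Cas9 line. Start with several hundred first-generation plants each, raising that if precise events are scarcer than a few percent. Shortlist by junction PCR, then rank by the share of all transformants giving the correct full-length allele with primers outside both arms.

Why would more guides hurt? The cause is unsettled. Cutting may already be saturated, with guide complexes competing or obstructing repair, or the longer, repetitive construct may impair delivery or repair. Your choice rests on precise yield whichever explanation holds. Carry on with one cassette until that yield gives you a reason to change.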